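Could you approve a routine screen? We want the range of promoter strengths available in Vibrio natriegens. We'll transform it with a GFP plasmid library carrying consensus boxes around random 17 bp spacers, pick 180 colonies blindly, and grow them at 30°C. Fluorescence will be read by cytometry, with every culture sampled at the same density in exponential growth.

Growth phase is the usual worry with so fast a grower, but your matched sampling covers it. I'm more concerned that you treat what emerges from a copying step as a picture of what entered. Members that multiply poorly surrender their share to the others. In soil surveys by PCR, even a group that matches the primers badly can be overrepresented, possibly because its competitors copy worse still.

Your copying step is growth into a colony. Restrained promoters could fill the plate because stronger ones never establish, shortening your range however blindly you pick.

I can only suspect this in Vibrio, but near-optimal libraries in E. coli can lose most of their members, and turning translation down need not save them. What remains has an artificially low maximum and surplus motifs that curb transcription. So first transform replicate assemblies of your library, a suboptimal 15 bp spacer version and a promoterless version, using equal DNA and one batch of cells. Count colonies, sequence several dozen from each, and proceed as planned if yields and motif frequencies agree.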